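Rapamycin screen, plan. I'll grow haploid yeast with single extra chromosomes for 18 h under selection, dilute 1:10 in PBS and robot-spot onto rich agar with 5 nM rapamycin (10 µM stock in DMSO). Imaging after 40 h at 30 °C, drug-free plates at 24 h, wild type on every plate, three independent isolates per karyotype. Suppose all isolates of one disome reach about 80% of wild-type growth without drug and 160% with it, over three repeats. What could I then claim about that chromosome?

The solvent is the first thing that accompanies the drug onto the plate. DMSO can affect membranes and stress responses, and aneuploids might respond differently from wild type. However, diluting 10 µM to 5 nM leaves only 0.05%, whereas growth effects in yeast generally need roughly a percent or more. It is not a credible cause of a twofold shift in relative growth.

The selective preculture and PBS could alter inoculum size or lag, and a little selective medium travels with each spot. That carryover is diluted tenfold and then diffuses into rich agar, while brief exposure to PBS is benign. The same suspension also goes onto the drug-free plate, where this disome grows less than wild type, so a head start cannot readily explain its advantage.

The imaging times differ, giving a slow strain longer to catch up on rapamycin. Approaching a growth plateau could move 80% towards 100%, but would not carry it to 160%. Agreement among three independent isolates also makes a chance resistance mutation unlikely.

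The supported claim is that an extra copy of this chromosome confers a growth advantage on 5 nM rapamycin in this background, despite a cost of about 20% without drug. Growth is 1.6 times wild type on rapamycin, a twofold improvement in relative growth under these assay conditions. The result does not yet identify the responsible genes or mechanism.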